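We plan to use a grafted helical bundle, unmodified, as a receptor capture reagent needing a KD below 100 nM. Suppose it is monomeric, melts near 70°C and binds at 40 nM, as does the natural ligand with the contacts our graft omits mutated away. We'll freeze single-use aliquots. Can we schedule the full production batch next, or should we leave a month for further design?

Calling a design finished because it folds well would make me hesitate, since a preliminary sign can flatter something that fails at a later step. In bundles like yours, the helices can probably sit wrongly despite good heat resistance. A scaffold disulfide far from the motif can then improve affinity over tenfold, more than nearby ones do.

That rescue depends on the parent falling short of what its contacts could achieve. Your mutated natural ligand provides a realistic measure of that potential, and on your figures the bundle already matches it. Less gain is to be expected, and you need none, because the very protein you'll use meets the binding requirement.

Book the full batch next, with your ordinary purification and aliquoting, and leave out the extra month of design.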